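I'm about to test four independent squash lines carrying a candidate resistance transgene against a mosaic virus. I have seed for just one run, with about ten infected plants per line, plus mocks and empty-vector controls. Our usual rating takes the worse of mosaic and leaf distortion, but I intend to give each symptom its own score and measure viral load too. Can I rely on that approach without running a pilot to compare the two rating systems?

Yes. Separate scores are the right choice when you cannot compare the symptoms beforehand, and they cost you no information. You can always recover your usual rating by taking the higher of the two, whereas you cannot recover two scores from one. They have not been shown to be better in a head-to-head test, but your decision does not require that.

The precaution matters because a transgene can lower virus and relieve one symptom while leaving another almost untouched. If that occurred in your squash, the persistent symptom would set the usual rating and conceal the protection.

Rate mosaic and distortion from 1 for absent to 5 for severe almost throughout, on early and late dates. Test each against infected empty-vector plants by Mann–Whitney, and divide control viral load by line load. Distorted mocks would implicate the transgene, while milder symptoms with unchanged load would suggest tolerance. Go ahead with your single run, and accept resistance if independent lines carry less virus and improve in either symptom, even if they fall short of the donor.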